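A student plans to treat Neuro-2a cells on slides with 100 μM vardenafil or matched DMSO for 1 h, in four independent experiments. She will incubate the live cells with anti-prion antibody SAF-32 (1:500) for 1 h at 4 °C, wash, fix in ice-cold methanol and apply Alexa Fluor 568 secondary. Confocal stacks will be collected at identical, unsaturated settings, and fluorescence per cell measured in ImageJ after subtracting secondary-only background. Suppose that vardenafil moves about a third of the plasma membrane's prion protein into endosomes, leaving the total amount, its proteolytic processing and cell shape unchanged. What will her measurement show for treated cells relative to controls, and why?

I start with which molecules the antibody can reach. The cells are intact and at 4 °C, so endocytosis and recycling are nearly stopped and SAF-32 binds only surface prion protein. Methanol then opens the cells, but free primary has already been washed away, so the endosomal pool has nothing for the secondary to recognise.

Could the antibody run out and hide the difference? Roughly, a 1:500 dilution gives a few nanomolar, or several hundred billion molecules in 200 μl. Fifty thousand cells with perhaps a hundred thousand surface copies each offer about five billion targets. Antibody is in large excess, so even if binding is incomplete after an hour, the same fraction of sites is labelled in both groups.

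Could the protein return to the surface once the drug is removed? Recycling takes minutes to tens of minutes when warm, but chilling a thin layer of medium takes about a minute, so little should return with prompt transfer to the cold.

I also wonder whether access, fixation or imaging could create a difference. They would have to differ between groups by tens of percent to rival the effect. With shape and cleavage unchanged, the octarepeat epitope should be equally available, any methanol losses should be proportional, and the stacks are matched and unsaturated.

I therefore expect treated cells to show about two-thirds of the control fluorescence, a fall of roughly 33%. The staining should be dimmer at the cell outline, without new bright endosomes, because the internalised protein never meets the primary antibody.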